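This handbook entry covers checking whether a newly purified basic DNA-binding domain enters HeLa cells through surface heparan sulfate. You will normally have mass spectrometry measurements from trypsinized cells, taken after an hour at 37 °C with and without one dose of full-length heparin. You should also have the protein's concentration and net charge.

A hasty "not blocked, so independent" verdict overlooks that sparse long chains can raise uptake severalfold, probably through aggregate endocytosis.

1. Calculate R = protein µM × heparin kDa ÷ heparin µg/mL, because proteins per chain matter.
2. Estimate capacity, n, as chain charge magnitude divided by protein charge, since R above n permits enhancement.
3. Titrate across n to n/3 or lower. Excess heparin competes, but low doses can also inhibit, and labs differ.
4. Retest increases with short fragments and at 4 °C, using matched controls. Aggregate-driven boosts should vanish and reverse, respectively.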